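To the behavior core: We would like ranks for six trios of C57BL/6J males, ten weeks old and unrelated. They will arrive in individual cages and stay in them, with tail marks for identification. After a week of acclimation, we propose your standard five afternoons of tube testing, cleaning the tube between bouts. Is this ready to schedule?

Thanks for the details. Our standard schedule reads out relationships that animals bring with them, and yours will bring none. Fleeting contests are probably too slight to establish dominance, although they always yield a score. We could end up sending you six orderly rankings that another afternoon would overturn.

Unfamiliar, singly housed males may not settle within a week of tube tests alone. Not every laboratory sees this, so please check stability along with rank.

We suggest adding six resident-intruder sessions per trio beforehand, each pair meeting for 30 to 60 minutes in each partner's cage. Score relative defensiveness, since the more defensive partner tends to rank lower and attack counts are a poor guide. Then extend tube testing to at least seven days, with two round robins daily, and use only trios whose order holds for four successive round robins.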